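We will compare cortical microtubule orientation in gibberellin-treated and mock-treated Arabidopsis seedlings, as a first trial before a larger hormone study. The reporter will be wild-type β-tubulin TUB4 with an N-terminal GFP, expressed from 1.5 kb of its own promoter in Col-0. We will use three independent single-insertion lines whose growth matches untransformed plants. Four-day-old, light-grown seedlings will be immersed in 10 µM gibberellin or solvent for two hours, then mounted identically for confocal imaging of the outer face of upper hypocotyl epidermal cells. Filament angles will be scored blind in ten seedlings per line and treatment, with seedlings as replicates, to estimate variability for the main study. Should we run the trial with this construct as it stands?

The trial requires a reporter that shows cortical microtubules without dictating their orientation, so the first consideration is the tag. An N-terminal fusion to α-tubulin can disturb the contact that promotes GTP hydrolysis, producing skewed arrays and twisted growth. That activating role belongs to α-tubulin, however, and this fusion is to wild-type β-tubulin, diluted among endogenous subunits. Normal growth in three independent lines also argues against an appreciable effect of the tag, dosage or insertion site, since directional expansion depends on these arrays.

The next consideration is expression. TUB4 is broadly expressed in vegetative tissue, so hypocotyl signal is expected. The brightness obtained from this promoter fragment is unstated, but the trial's first images will reveal it. Gibberellin might alter promoter activity, although two hours should change the existing tubulin pool only modestly, and the readout is angle rather than intensity.

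Handling could matter because immersion and mounting can themselves reorient microtubules. Both groups receive the same handling, so the comparison estimates the effect of gibberellin under those conditions. Arrays on the outer epidermal face can reorganize within tens of minutes, making two hours reasonable, and their mixed orientations in light-grown hypocotyls leave room for a shift towards transverse.

Finally, cells within a seedling are correlated, but using seedlings as replicates accounts for this, while blind scoring limits observer bias. Ten seedlings in each of six groups provide 54 degrees of freedom for a pooled variance. If the groups have similar spread, the standard deviation will have a relative standard error near 10%, which is adequate for planning the main study.

The trial should therefore be run with the construct as it stands.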